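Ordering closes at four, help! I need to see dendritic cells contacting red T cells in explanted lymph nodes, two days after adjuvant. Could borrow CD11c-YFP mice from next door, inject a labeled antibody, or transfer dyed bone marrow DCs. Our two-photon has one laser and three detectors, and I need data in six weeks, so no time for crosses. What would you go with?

Borrow the CD11c-YFP mice. They show endogenous DCs throughout the T cell zone and need no crosses. Injected antibody labels deep DCs unevenly, while bone marrow DCs are the better choice only if you need a defined, antigen-pulsed population, or the mice fall through.

1. Before four, confirm that next door has enough mice on a background matching your T cells. Order CMTMR or CMTPX unless your cells are already red, plus a negative selection T cell kit, phenol red-free RPMI and tissue glue. Check that you have carbogen.
2. Label T cells with about 5 µM dye for 15 minutes at 37°C and transfer 2 to 5 million intravenously, a day before imaging. For antigen-specific contacts, use TCR transgenic cells, include antigen, and transfer before immunizing, expecting some dye dilution by day two.
3. Glue the draining node to a coverslip and perfuse with carbogen-bubbled medium at 36 to 37°C, measured beside the node, since cool T cells stall.
4. Start around 900 nm, going shorter if the dye is dim, or toward 960 nm or longer for red proteins. Split YFP and red near 560 nm, and use the third detector for collagen second harmonic.
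5. Collect 50 µm stacks every 30 seconds for 30 to 60 minutes, 100 to 200 µm deep.

Pilot one mouse next week to balance the colors.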